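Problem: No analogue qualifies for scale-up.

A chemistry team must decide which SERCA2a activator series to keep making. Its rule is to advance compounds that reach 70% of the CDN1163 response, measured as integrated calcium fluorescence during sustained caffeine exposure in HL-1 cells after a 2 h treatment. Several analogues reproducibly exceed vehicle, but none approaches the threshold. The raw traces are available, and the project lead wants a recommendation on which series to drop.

Most people would lower the threshold, but that still rewards slow clearance. CDN1163 can prolong half-decay from seconds to tens of seconds, inflating the integral and possibly the peak. Cleaner activators lack that tail.

Rescore before dropping anything. Calculate ΔF = peak − baseline, then 100 × ΔF / mean same-plate vehicle ΔF. Time each well's fall from the peak to baseline + ΔF/2, and flag doses exceeding about twice the vehicle time, adjusting this unvalidated cutoff to your scatter. Choose series by amplitude and potency at unflagged doses, then confirm with a microsomal ATPase assay.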